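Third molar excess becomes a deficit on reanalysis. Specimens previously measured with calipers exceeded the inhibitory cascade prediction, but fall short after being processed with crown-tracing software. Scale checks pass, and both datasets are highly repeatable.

The two methods are most likely measuring different things. Calipers give a length or a length × width rectangle, whereas tracing gives the area inside the outline. Length and width can change differently along the row, so the same M3 can exceed the prediction in length and fall short in area. Third molars also often taper towards the back and fill less of their rectangle than the other molars, so length × width overstates their relative area. Both differences are systematic and would pass scale and repeatability checks.

If the caliper data are lengths alone, add widths and rerun with length × width, since a narrow M3 or broad M2 could reverse the result. Simply squaring the lengths is no substitute. To test for taper, divide traced area by caliper length × width for each tooth, and compare the averages by position. A factor shared by all three teeth cancels out, but a lower value for M3 supports this explanation. Check M2 as well, because the prediction is M3 = 2 × M2 − M1, so any change in M2 counts twice.

Next, extract lengths and widths from the tracings along the caliper axes and rerun the original calculation on the same specimens. If the excess returns, crown shape explains the disagreement. If it doesn't, overlay a dozen outlines on their photographs. A tilted M3 will be foreshortened and needs reimaging with its own crown level. An outline that clips the back of the tooth, or follows the worn surface instead of the crown margin, needs correcting by hand. If the images look right, run both datasets through one script to confirm that the formula and tooth order match.

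Provided the outlines are sound, I'd analyse length and traced area in parallel, since neither is established as the better measure. Area is the model's original variable, but length may be less genetically tied to body size. Report length × width too, since many published comparisons use it. Give each deviation with its direction and confidence interval, and avoid interpreting any as weaker or stronger inhibition while the sign depends on how size is defined.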